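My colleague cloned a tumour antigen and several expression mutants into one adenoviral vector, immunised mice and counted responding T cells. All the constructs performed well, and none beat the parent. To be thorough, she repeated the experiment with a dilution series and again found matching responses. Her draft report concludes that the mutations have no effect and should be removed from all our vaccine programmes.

That conclusion could discard a better antigen, because her data establish a tie only for adenovirus in mice. The dilution series offers less reassurance than it seems to. Less vector reaches fewer cells, yet each may produce so much antigen that design hardly matters. Neither this mechanism nor the size of the gain it could hide is established.

I would ask her to repeat the ranking with weaker delivery. She could prime and boost intramuscularly with 1.5 µg of mRNA in lipid nanoparticles or, if only antibodies matter, use 5 µg of protein in squalene emulsion. A pilot should place the parent above background but distinctly below its adenoviral response. About ten mice per group is a start, with more for several comparisons. She should assay against the parent antigen and report ratios with confidence intervals for each platform. Mutants meant to act in antigen-presenting cells also need a donor-paired comparison in human dendritic cells.

Removal is justified when those intervals also exclude a worthwhile gain. Reproducible winners that are no worse in the intended vector should proceed to folding and tumour protection tests.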